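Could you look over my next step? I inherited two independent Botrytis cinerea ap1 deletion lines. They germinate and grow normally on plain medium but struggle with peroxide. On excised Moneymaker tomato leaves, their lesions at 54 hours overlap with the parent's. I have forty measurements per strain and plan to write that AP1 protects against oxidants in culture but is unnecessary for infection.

Hold that sentence for now. Excised tomato often understates detoxification defects, and ap1 mutants can be attenuated on other hosts.

First, challenge attached bean, Nicotiana benthamiana and Arabidopsis with both lines and the parent, repeating tomato on the same days. Do three runs, with five plants per host and at least three sites per strain on each plant. Keep conidia ungerminated, at 100,000/mL.

At 48–60 hours, record lesion frequency and infected area minus droplet area. Scale areas to the matching parent mean within host and run. Test strain × host with run and plant accounted for, and separate the hosts if that term is supported. Arabidopsis may miss an ap1 defect too, so keep the whole panel.

Then compare normal and RBOHD activation-impaired Arabidopsis. Calculate (mutant/parent on impaired plants)/(mutant/parent on normal plants). An interval above one implicates host oxidants, although a mutant with no Arabidopsis defect leaves little to rescue.

Evidence on which hosts work best is limited, so pilot your cultivars. Any claim of dispensability should name the assays behind it.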